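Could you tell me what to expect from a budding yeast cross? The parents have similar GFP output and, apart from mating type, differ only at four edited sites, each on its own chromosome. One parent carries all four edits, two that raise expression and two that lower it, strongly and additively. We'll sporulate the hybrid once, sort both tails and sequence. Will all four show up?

Opposing effects in one parent do make me pause, because influences measured as a unit can neutralise each other. In crosses between wild strains, neighbouring alleles inherited together probably hide many loci that way. There, unselected intercrossing can find more than extra sorting does, although reports conflict and you would check it against a single meiosis.

But that masking requires linkage, and your sites are on four different chromosomes. One meiosis already gives all sixteen combinations in roughly equal numbers, and further rounds couldn't shuffle them any better.

Expect all four to show, with the raising edits enriched in the bright pool and the lowering edits in the dim one. Sporulate once, collect haploids of one mating type, and sequence about 100,000 cells from each size-corrected 5% tail.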